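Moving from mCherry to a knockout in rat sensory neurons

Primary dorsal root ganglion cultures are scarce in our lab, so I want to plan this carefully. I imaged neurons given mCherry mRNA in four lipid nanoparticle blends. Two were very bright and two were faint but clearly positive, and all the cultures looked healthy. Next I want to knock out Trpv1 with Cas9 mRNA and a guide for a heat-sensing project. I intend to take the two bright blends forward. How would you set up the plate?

Make room for all four blends. Your images show how well each delivers one short mRNA. A knockout depends on a far longer message and a small guide working in the same neuron, and changing the cargo can overturn even a severalfold brightness advantage. You could be discarding your best editor.

Package Cas9 mRNA with the same chemically modified Trpv1 guide, 1:1 by mass, in every blend. Start around 125 ng total RNA for 20,000 cells in 100 µL, and include a lower dose in case editing plateaus. Use at least three wells per condition, plus untreated controls. Sequence the locus at about two weeks, because neuronal indels can build up slowly.

At each dose, divide each blend's mean indel fraction by that of the brightest blend, and read the ratios alongside survival. Verify your choice with a new dissection and freshly made particles. If batch variation covers the gap, take the gentler or cheaper blend.

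The evidence for reversals is limited and comes from human neurons. Faint blends are not necessarily better, and this plate will tell you what holds in rat cells.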